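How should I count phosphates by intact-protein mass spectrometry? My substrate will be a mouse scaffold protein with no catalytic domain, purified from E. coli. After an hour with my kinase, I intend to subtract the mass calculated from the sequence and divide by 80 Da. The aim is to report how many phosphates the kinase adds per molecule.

Best answer: Measure the starting mass too. Your subtraction gives the kinase credit for everything the protein carries, and a protein without a kinase domain can emerge from E. coli with phosphate on serine, threonine and tyrosine. Arabidopsis UBP1b does. Whether other proteins, including yours, behave this way is an open question.

Split one preparation, incubate both halves with ATP, and give only one the kinase. Acquire both spectra under identical settings. For each, estimate the average phosphate count by weighting the peaks at 0, +80, +160 Da and so on by their share of the intensity. Then subtract the no-kinase average.

To check the stock, blot about 5 µg with phosphoserine and phosphothreonine antibodies, with and without lambda phosphatase, treating a known phosphoprotein in parallel. Lost signal means real phosphate. Pretreatment cannot replace the control spectrum, because some UBP1b signal survives it on blots, which have not been quantified. Report only the increase over your no-kinase half as the kinase's contribution.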